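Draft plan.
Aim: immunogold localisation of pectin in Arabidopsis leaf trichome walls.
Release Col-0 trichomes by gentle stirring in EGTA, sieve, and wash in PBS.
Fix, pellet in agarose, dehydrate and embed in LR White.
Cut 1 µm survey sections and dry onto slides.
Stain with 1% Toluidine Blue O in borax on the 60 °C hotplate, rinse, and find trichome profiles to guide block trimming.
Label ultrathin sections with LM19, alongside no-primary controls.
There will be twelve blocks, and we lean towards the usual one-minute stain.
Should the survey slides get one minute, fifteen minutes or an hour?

An intact trichome has a cuticle that keeps out aqueous dye, which might suggest a long stain. But these are 1 µm sections, so the knife has exposed the wall directly, and LR White is hydrophilic enough for hot alkaline toluidine blue to enter quickly. The cuticle is no longer in the way.

Could the walls still be too pale to find? Toluidine blue binds acidic wall polymers, and some may be lost during isolation. Yet trichome walls are thick, the pellet concentrates them, and trimming needs only a recognisable outline. Fifteen minutes or an hour would not restore missing binding sites, and at 60 °C it would invite dried stain, precipitate and background in the agarose. Nor can the survey stain affect the gold labelling, which uses separate sections.

So what could be wrong if the profiles are easy to find and the no-primary grids are clean? The walls may have changed before fixation. EGTA releases trichomes by removing the calcium that cross-links largely unesterified homogalacturonan, and that is the very pectin LM19 prefers. Some could dissolve and leave with the washes. A sparsely labelled layer would then be read as naturally poor in this pectin, and omitting the primary antibody says nothing about such a loss.

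How serious is that risk? Gentle stirring is much milder than a deliberate extraction, and plenty of pectin may remain in a thick wall under its cuticle, so there is no reason to abandon the method. The exposed base is the most vulnerable part. Still, the aim is a map, and a comparison with attached trichomes can share the same embedding run.

Stain the survey slides for one minute. Make two of the twelve blocks from leaf pieces fixed directly, without EGTA, and label their trichomes alongside the rest. If the patterns agree, use the isolated material throughout. If the attached trichomes show label that the isolated ones lack, base the localisation in those regions on the attached ones.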